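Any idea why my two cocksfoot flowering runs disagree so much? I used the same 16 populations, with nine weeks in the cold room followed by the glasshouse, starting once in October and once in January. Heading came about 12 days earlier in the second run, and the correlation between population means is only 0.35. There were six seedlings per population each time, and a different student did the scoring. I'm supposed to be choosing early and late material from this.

Season probably explains the 12 days, since the January run reached the glasshouse in longer, brighter, warmer days. A uniform shift would not lower the correlation, though. That is most likely sampling noise, as six seedlings represent an outcrossing population poorly. Populations may also differ in their response to daylength or to nine weeks of cold, which is marginal for some cocksfoot.

Check that both students defined heading and handled nonheading plants alike, then fit population, run and their interaction to the individual plant data. A clear interaction suggests more than sampling noise.

For now, average each population's deviations from the run means and shortlist those consistently early or late. Confirm them with 20 to 30 plants each, twelve weeks of cold, a fixed 16 hour day and one scorer.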